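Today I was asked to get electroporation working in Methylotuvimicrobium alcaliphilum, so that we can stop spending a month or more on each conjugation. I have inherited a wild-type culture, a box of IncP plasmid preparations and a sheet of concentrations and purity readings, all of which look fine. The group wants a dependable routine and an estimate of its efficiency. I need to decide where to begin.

My instinct is to use unmethylated DNA and sweep the voltage. With this organism, that could give me nothing but empty plates. It appears to need the methylation that ordinary cloning strains provide, perhaps as protection against cutting, and purity readings tell me nothing about that.

So I will trace each tube's host first. Anything unknown, or from JM110, INV110 or the naturally Dcm⁻ BL21, gets remade in Dam⁺ Dcm⁺ TOP10. The evidence is slim and I cannot say Dcm alone is enough, so I will keep both marks and check against an unmethylated batch of the same plasmid.

Every session needs a no-DNA pulse and a known replicating vector from TOP10. If only that vector works, I will suspect my construct or its preparation. Then I can vary buffer, voltage and recovery, starting with overnight recovery without antibiotic. I will run about three repeats, verify by PCR and report colonies / (micrograms × fraction plated).

Should yields stay low, returning to conjugation may not rescue me, because the native plasmid may compete with IncP vectors. I would try a cured strain, though its advantage in electroporation is unproven.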